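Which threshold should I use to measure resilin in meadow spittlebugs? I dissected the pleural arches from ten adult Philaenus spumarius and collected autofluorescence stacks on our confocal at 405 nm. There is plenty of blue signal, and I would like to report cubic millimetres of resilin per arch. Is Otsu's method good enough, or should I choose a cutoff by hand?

Best answer: Neither will isolate resilin, because the arch's chitinous cuticle is also blue at 405 nm. Give resilin its own signal by soaking the arches overnight in Acridine Orange (0.01 mg/ml in PBS with 1% Triton X-100). Excite the dye at 488 nm and collect 520–580 nm, setting the offset so that unstained cuticle looks dark. Threshold that channel for resilin. Use 405 nm excitation with 410–465 nm emission to identify the remaining material as cuticle. Since the dye can bind other things, check its pattern against ultraviolet photographs taken beforehand.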